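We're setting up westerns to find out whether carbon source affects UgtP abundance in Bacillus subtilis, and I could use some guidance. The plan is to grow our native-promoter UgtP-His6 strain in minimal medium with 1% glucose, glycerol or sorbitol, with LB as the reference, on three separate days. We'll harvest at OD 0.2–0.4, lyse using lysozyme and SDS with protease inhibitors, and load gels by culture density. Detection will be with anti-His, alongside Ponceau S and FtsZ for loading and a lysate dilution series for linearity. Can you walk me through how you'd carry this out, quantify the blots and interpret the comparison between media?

Within its linear range, anti-His signal is proportional to the tagged protein loaded. Optical density roughly tracks biomass, so your lanes will compare UgtP per unit cell mass, even though poorer media give smaller cells.

Your plan suits that question. Grow each culture exponentially for several doublings in its medium, harvest equal OD units, chill promptly and lyse identically. Run all four conditions from each day on one gel, beside twofold dilutions of the LB lysate. Image Ponceau before blocking, then probe for His and FtsZ without saturating the bands.

Subtract background, divide UgtP by the lane's total Ponceau signal, and use FtsZ as a second check on loading. Express results relative to that day's LB, plot all three replicates, and compare log-transformed normalized signals with day as a blocking factor.

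Reproducible differences among glucose, glycerol and sorbitol show that carbon source affects UgtP abundance, whether directly or through growth rate. If those three agree but differ from LB, the effect reflects overall medium richness.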